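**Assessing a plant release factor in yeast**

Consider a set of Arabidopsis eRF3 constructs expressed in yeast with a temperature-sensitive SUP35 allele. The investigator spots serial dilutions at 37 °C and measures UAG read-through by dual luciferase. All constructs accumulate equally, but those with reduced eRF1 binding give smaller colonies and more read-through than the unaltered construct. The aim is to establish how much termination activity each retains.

Activity should be judged in cells cleared of their own eRF3. Heat-inactivated protein can persist and capture eRF1, making a weak binder appear worse than it is in both assays. Equal accumulation offers no protection.

Transfer the same constructs to a deletion strain by plasmid shuffling, or repress the chromosomal gene with a doxycycline-controlled promoter. Establish loss of yeast eRF3 using a blot that tells the two proteins apart. Where possible, include a partly defective variant with normal binding, which should behave similarly in both hosts.

Repeat both assays, including at 37 °C. Percent read-through equals 100 × (firefly/Renilla for UAG)/(firefly/Renilla for the sense control). At matched temperature, selective recovery of weak binders suggests competition, and restoring the temperature-sensitive protein tests that explanation. A remaining defect is the variant's own.

Good complementation also needs retesting when a protein assembles with itself, because resident subunits can conceal defects. Published observations are limited and inconsistent, so determine the direction and size of any bias for each construct.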